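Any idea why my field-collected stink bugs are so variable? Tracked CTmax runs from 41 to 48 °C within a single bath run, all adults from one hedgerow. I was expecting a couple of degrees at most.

I'd suspect the tracking first. Field adults can easily differ by three or four degrees, but stink bugs also sit still for long periods, which software can mistake for an endpoint. At the high end, twitches, ripples or bubbles can keep a collapsed bug apparently moving.

Watch the three lowest and three highest videos. If the 41 °C bugs are still standing, or the 48 °C bugs collapsed much earlier, rescore the run by eye for loss of coordinated posture or onset of spasms. If motionless bugs register as active, reset the noise threshold using a dead bug filmed through a full ramp, since one set at constant heat may let false movement through and inflate CTmax.

If the calls look right, plot CTmax against bath position and put thermocouples inside central and edge vials. Differences above about 0.5 °C call for better circulation and deeper immersion. Use a plug to keep each bug below the waterline, since one sitting under an exposed cap stays cooler and scores falsely high.

What remains is probably biological, because one hedgerow can hold adults of different ages, generations and nutritional states, some carrying tachinid parasites. Next time, confirm they are one species, hold them for five to seven days at about 25 °C with food and water, and record sex and mass. If you want their tolerance in the field state, test within a day instead and accept more scatter. Freeze them individually afterwards so you can dissect the low scorers for parasitoid larvae.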